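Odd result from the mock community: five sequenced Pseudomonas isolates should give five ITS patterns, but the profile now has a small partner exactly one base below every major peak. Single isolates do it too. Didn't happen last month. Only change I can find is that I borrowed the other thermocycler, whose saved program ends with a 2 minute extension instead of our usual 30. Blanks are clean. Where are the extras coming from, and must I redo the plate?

The extras are almost certainly from incomplete A addition. Taq adds an untemplated A to the end of most products, but does so slowly, and your usual 30 minute final extension lets it finish. With only 2 minutes, some molecules remain one base shorter, giving each peak a small partner. Seeing it in single isolates, with clean blanks, fits that well.

You probably don't need to redo the plate. If you have unpurified PCR product left, put a few wells back at 72 °C for 30 minutes and run them beside untreated aliquots. If the partners shrink or disappear, you have confirmed the cause and can treat the rest. Products that have been cleaned up or stored a long time may need fresh Taq, buffer and about 0.2 mM dATP. Use the original PCR product, since this won't work on anything already in formamide.

If you only need to confirm the five patterns, the existing data will do. Call the larger fragment of each pair, which should match last month's size, and add the two areas together for abundance. Apply that rule throughout and record it. I'd rescue or repeat any samples where real fragments could be one base apart, particularly unknown communities, because merging would hide that diversity and leaving the pairs would inflate it.

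Should the extra incubation change nothing, even with fresh enzyme, amplify a couple of isolates on both cyclers with your full program and the same master mix. Partners on the borrowed machine alone point to its block temperature. Partners on both suggest too much template or a primer stock containing molecules one base short, so try a tenfold template dilution and fresh primer.

For the next plate, save your own named program on the borrowed cycler with the 30 minute finish, and compare the other steps while you're there. If splitting keeps recurring, ordering the unlabelled primer with a PIG-tail encourages complete A addition, though you'll need to shift your bins.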